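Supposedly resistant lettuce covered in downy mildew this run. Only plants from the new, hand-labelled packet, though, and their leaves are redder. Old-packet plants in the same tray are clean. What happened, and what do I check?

Most likely the new packet holds a different, susceptible variety, through mislabelling or a seed mix-up. The redder leaves point that way, and a new mildew race that overcame the resistance should also have infected the old-packet plants in the same tray.

The next possibility is that the seed came from an outcrossed or still segregating stock. Uniformly red, uniformly diseased plants suggest the wrong variety, whereas variation in colour and disease suggests segregation or mixed seed.

I'd check in this order:

1. Compare leaf shape, margins and colour between the two sets, using the least affected leaves because stress can also redden lettuce. Photograph them before discarding anything.
2. Tip out some seed from each packet. Black seed in one and white in the other settles it immediately, though a match proves nothing.
3. Ask whoever labelled the packet for the source lot, and whether a red line was harvested, cleaned or packed alongside it. If it was a swap, another packet is wrong too.
4. Sow 20 to 30 seeds from each packet with a known susceptible control. Inoculate the expanded cotyledons with spores washed from this outbreak, keep them humid at about 15°C with a daily light period, and score sporulation at 7 and 14 days. Keep a few uninoculated plants separately in good light to compare colour.

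If the old lot stays clean while the new lot and control sporulate, the packet is the problem. Replace it with verified seed from the breeder or a genebank, or multiply the old stock. Marker fingerprinting is only worthwhile if you need to know exactly what the new line is.

Meanwhile, set the new packet aside, flag any results that used it, and bag the diseased plants once you've collected inoculum. Save some old seed now and grow a few of those plants on, since lettuce selfs and will readily give you a replacement stock.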